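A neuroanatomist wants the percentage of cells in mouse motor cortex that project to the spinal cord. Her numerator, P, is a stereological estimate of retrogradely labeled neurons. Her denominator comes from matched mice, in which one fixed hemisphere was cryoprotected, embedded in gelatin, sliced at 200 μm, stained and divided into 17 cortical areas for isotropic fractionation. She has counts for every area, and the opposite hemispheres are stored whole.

Slicing and microdissection retain only a fraction r of the nuclei, so an area containing N cells yields n = rN. Even without visible loss, r can be around 0.7, inflating P/n by roughly 40%.

If r is uniform, the regional counts sum to S = rT, where T is the cortical total. Assuming symmetry, counting the opposite cortex whole, with matching boundaries, supplies T. Hence N = n × T/S.

Calculate N for each mouse, average, and report 100 × P / mean N, leaving the stereological P uncorrected. Without intact tissue, T/S ≈ 1.4 is only a provisional, borrowed estimate.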